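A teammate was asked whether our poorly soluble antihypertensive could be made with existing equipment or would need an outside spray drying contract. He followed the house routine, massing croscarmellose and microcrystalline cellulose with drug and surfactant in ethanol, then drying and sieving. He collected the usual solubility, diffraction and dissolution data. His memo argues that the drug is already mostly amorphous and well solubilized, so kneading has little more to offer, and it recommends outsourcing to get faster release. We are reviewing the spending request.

Remake the batch with the microcrystalline cellulose withheld until after drying, before anyone signs a contract. He should load the same solution onto croscarmellose only, at about 2.5 times the drug weight, give it a day at 40 °C, and sieve it. The original amount of cellulose then goes in as dry powder.

He should run this alongside his first preparation, using matching granule fractions, and include a dry blend as the baseline. Triplicate vessels with a sample at ten minutes will show how they rank.

The memo treats good solubility and low crystallinity as proof that kneading has reached its limit. Neither measures release speed, and drying with cellulose can hold release back while both look excellent. For a drug that behaves like ezetimibe, changing the order could about double early dissolution with no new equipment.

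The effect is not consistent from lab to lab and can run the other way, so only his own curves can settle it. If the remade batch meets our target, production can stay here. If none does, his case for outsourcing is stronger.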